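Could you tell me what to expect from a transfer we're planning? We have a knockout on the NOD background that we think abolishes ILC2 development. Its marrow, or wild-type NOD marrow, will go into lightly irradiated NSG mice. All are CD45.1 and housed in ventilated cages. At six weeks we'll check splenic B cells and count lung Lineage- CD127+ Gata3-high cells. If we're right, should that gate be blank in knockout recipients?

Your prediction needs two things to be true: that the graft makes nothing, and that the recipient puts nothing in the same gate. A defect that removes a mature cell type needn't remove every immature cell with some of its markers. Without a mark of origin, any such survivors are read as products of the graft.

Since your donors and hosts share CD45.1, you could be entirely right about the gene, see a small population anyway, and abandon a correct hypothesis.

I raise this because another Il2rg-deficient host, the Rag2-/- Il2rg-/- mouse, can retain lung Lineage- CD127+ cells, some Gata3-high, so that this phenotype doesn't prove donor origin. Those cells lack ST2 and CD25. Even in that strain, laboratories disagree on whether they are detectable, and for NSG mice it is only my suspicion.

You can settle it by irradiating a few of your NSG mice, giving them no marrow, and staining their lungs with the rest. Look first at the Gata3-high RORγt- gate, and then require both ST2 and CD25. Rely on that narrower gate only if it is essentially empty in those controls and clearly occupied after wild-type marrow. With a complete block, knockout recipients that have B cells should show no more ST2+ CD25+ cells per lung than the controls. If Gata3-high cells lacking the markers remain, sort and genotype them before claiming a block, as they could be host cells, stalled donor cells, or donor ILC2s with altered markers.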